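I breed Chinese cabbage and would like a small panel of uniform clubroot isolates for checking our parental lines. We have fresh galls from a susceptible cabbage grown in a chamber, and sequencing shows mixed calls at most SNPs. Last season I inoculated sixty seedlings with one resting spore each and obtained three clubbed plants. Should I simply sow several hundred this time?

Start each isolate from the entire contents of one intact host cell instead. Its thousands of spores infect far more dependably than one spore, yet the resulting isolate is usually nearly pure, probably because one genotype dominates the cell. This is known only from chamber-grown canola, so try a small cabbage batch first, or propagate your population on susceptible canola.

Digest chopped, mature galls in protoplast buffer with 1% cellulase and 0.5% pectolyase, shaking gently for 90 minutes in darkness at room temperature. Select full cells without leaks or internal walls, and wash away every visible free spore in successive water drops. Gently vortex each with small beads in 100 µL of water for about 12 minutes. Give that suspension to one pot of three six-day-old susceptible seedlings, and wait five weeks.

Then sequence purified spores from every isolate and the parent to at least 40×, using identical filters that retain mixed calls. Keep isolates whose mixed SNPs make up about 1% or less of all called SNPs, and re-isolate the others.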